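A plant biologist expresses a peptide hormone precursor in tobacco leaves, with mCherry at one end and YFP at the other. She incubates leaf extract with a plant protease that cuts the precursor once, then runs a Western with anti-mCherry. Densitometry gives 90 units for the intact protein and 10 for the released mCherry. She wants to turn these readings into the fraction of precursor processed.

Suppose the lane received N molecules, of which a fraction f were cut. Let a be the signal per intact molecule and b the signal per free mCherry, after transfer, washing and detection. The bands are then U = aN(1 − f) and P = bNf.

Defining k = b/a and eliminating N gives

f = P/(P + kU).

The familiar P/(P + U) is thus correct only when k = 1. Free mCherry can respond many times more weakly than its fusion, and a linear exposure says nothing about whether a equals b.

To find k, she should load equal amounts of fully processed and unprocessed precursor on the sample membrane. Their signals are bN and aN, so the first divided by the second is k. If it were 0.1, her result would be 10/(10 + 9), or about half, instead of a tenth.

That value is only illustrative, since little is known about how the bias varies between setups. She should measure it, calculate cleavage independently from an anti-GFP blot, and check with a transfer-free readout such as in-gel fluorescence of unboiled samples. Meanwhile, 10% remains potentially far too low.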